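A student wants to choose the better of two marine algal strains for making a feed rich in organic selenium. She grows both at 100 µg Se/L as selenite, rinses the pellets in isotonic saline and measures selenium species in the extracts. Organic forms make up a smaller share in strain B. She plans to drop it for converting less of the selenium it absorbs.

**1. Why can the usual ranking of saline-rinsed pellets mislead?**

Saline can leave selenite on cell surfaces, so a strain that binds more looks like a poorer converter.

**2. What should she do before choosing?**

She should harvest again, washing three times by centrifugation in cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. Phosphate probably competes for the binding sites.

**3. When can she trust the ranking?**

Species may respond differently, so each strain's extracts should show selenite per cell reaching a plateau over successive washes, with organic peaks unchanged.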